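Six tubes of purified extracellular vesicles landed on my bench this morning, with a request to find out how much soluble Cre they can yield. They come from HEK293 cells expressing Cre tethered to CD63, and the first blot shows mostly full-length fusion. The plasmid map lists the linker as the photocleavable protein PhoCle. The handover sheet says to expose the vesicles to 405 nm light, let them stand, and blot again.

Writing this batch off as permanently uncleaved would be a mistake. That worry belongs to NS3 linkers such as TimeSTAMP, where vesicles produced in asunaprevir stay uncut after washing and warming and need remaking without drug. My linker is PhoCle, so no protease has to recover, and light passes readily through vesicle membranes. I will illuminate as instructed, keep a dark control, and blot equal particle numbers for cleaved Cre. To confirm that it is soluble, I will also check the supernatant after disrupting the vesicles and pelleting their membranes.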